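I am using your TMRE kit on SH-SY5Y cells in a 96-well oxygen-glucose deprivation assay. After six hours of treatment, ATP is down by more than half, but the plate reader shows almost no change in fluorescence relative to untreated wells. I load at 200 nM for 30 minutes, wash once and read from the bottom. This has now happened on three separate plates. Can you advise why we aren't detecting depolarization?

The likeliest cause is that 200 nM TMRE is in the quenching range. Dye leaving depolarized mitochondria then becomes brighter in the cytosol, so the whole-well signal barely changes. Try 10, 25 and 50 nM for 30 minutes, keeping the dye present in phenol red-free buffer and reading at about 549/575 nm.

The next possibility is recovery during staining, since 30 minutes with oxygen and glucose is enough to repolarize mitochondria. Add dye for the last 30 minutes of deprivation in deoxygenated, glucose-free buffer, seal the plate in the chamber and read immediately.

To distinguish these, treat control wells with 10 to 20 µM FCCP for 10 minutes at each dye concentration, including 200 nM. A weak response at 200 nM that improves with less dye indicates quenching. A weak response throughout suggests background or detector saturation, so subtract cell-free blanks, check the gain and use black, clear-bottom plates. A strong response at 200 nM points to recovery or preserved potential.

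Potential can be preserved despite low ATP because ATP synthase runs in reverse. A drop after adding 1 to 2 µM oligomycin during deprivation would support this.

SH-SY5Y cells detach easily after deprivation, so normalize both TMRE and ATP to cell number. If the signal remains too small, switch to imaging or flow cytometry.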